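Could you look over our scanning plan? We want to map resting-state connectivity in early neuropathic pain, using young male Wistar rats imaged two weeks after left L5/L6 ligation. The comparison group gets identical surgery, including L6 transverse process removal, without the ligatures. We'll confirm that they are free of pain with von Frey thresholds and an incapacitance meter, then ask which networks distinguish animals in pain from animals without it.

Add a never-operated group of matching age before you book the scanner. Both of your checks can look normal at two weeks while some of these shams, if not all, react too strongly to forceful stimulation of the left paw. Any connectivity pattern shared by them and the ligated rats could cancel in your contrast. The picture is mixed across labs, so find out what your own surgery leaves behind.

At baseline and endpoint, record responses to filaments extending well above threshold. These stimuli hurt, so give the final series after imaging. Have a colleague who can see neither group labels nor backs assign 0 for nothing, 1 for slight muscle contraction, 2 for withdrawal, 3 for moving away, and 4 for licking or biting.

Compare above-threshold changes between sham and never-operated rats, counting falls as well as rises. To call shams recovered on this test, you need high scores after ligation and a confidence interval that excludes a meaningful sham excess, judged from retest noise in the never-operated animals.

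Scan all three groups, and label the shams as surgical controls.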